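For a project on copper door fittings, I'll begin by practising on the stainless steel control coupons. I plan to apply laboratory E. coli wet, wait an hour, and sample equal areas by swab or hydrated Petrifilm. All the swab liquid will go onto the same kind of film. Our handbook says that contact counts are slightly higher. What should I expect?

Best answer: Differences between media needn't worry you, as both samples grow on the same film. The question is whether a rule of thumb is being used outside its home territory, where it can conceal large differences. Human serum, for example, gives inflated expectations of one transporter's contribution to cholesterol release into mouse serum.

For your handbook to fail that way, the surface must change how cells respond to sampling. Copper opens a 100–1,000-fold gap, probably by leaving cells too injured to survive swabbing. Your coupons, however, are steel, where the rule holds.

Expect close agreement, with perhaps 130 contact colonies per 100 from swabs. Choose a countable inoculum, incubate both sets alike, and compare the counts directly, just as planned.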